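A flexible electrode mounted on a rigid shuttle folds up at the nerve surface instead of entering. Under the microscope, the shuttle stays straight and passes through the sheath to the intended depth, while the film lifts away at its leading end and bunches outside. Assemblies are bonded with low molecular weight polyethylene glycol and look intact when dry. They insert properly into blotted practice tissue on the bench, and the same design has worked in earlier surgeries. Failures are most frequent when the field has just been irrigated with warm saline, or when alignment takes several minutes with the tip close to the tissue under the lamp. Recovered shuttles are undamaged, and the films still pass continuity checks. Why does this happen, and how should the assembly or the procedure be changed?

The PEG is almost certainly letting go before the film gets through the sheath. Low molecular weight PEG dissolves within seconds in warm saline, so the leading edge loosens and the sheath peels it back. Lamp heat probably contributes, since PEG 1000 melts near body temperature.

Switch to PEG of about 10,000 to 20,000 g/mol, which melts around 60 °C and dissolves more slowly. Apply it molten at 70 to 80 °C as a thin, tapered coat covering the film's leading edge, avoiding a bead that blunts the tip. Release will take longer, so time it in warm saline and wait that long before withdrawing the shuttle.

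In surgery, align several millimeters above the nerve under LED lighting, wick away pooled saline, then approach and insert in one movement. Keep the nerve moist, but hold further irrigation until you reach depth.

To separate the causes, hold one assembly dry under the lamp for five minutes and touch another to warm saline for ten seconds, then insert both into blotted tissue. Use the same tests to qualify the new coating.

If peeling persists, try silk fibroin adhesive, or add a hole at the film tip that engages a stepped shuttle point, so the film is pulled in mechanically.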